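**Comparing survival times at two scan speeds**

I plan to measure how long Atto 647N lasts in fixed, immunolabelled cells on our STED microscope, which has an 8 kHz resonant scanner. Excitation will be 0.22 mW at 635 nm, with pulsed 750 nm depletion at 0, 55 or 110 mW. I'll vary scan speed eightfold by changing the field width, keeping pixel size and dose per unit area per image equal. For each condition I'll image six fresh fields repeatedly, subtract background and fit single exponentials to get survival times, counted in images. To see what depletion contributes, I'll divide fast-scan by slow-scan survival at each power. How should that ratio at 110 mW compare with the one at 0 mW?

A resonant scanner has a fixed line frequency, so an eightfold wider field moves the spot eight times faster. At equal dose, each molecule receives its light in more numerous, shorter bursts. This matters because Atto 647N occasionally enters triplet or other dark states lasting microseconds or longer, from which further absorption can destroy it. A faster spot is more likely to have moved on before that happens, giving the molecule time to relax.

Without depletion, only the 0.22 mW excitation beam can drive this route, so speed should make little difference. At 110 mW, dark-state molecules face roughly 500 times more light, and escaping it becomes valuable. Any bleaching that depends only on dose, including that caused by 750 nm light alone, is shared by both speeds. It can shrink the advantage but cannot reverse it.

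The ratio should therefore be higher at 110 mW. Expect close to 1 at 0 mW, clearly above 1 but well short of eight at 110 mW, and probably an intermediate value at 55 mW. Absolute survival will still fall as depletion power rises.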